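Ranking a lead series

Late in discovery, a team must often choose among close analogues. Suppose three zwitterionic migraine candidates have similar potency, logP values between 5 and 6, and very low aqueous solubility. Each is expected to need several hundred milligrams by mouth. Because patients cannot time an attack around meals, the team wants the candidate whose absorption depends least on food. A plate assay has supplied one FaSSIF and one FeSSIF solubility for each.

Before ranking, repeat the assay with intestinal lipids present. Oleic acid, which the usual media omit, can lower a lipophilic zwitterion's fasted solubility about twofold. Coefficients obtained without it may therefore flatter a candidate's absorption on an empty stomach. Fed solubility can fall or rise with added lipid according to pH. This behaviour is not established across compounds, so test every analogue instead of applying a common correction.

Run the original media beside supplemented copies. The fasted copy receives 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol, and the fed copy receives 6.5 and 0.72 mg/mL. Measure fasted wells at pH 6.5 and fed wells at pH 5, 6.5 and 7.

For each candidate, derive neutral and ionized micelle:water coefficients from the original pair, then independently from the supplemented pair. Fit fasted pH 6.5 and fed pH 5, keeping the other points as checks. Never pool the pairs, since the usual equation cannot distinguish lipid compositions.

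Simulate the food effect with both sets. If the order changes, provisionally follow the supplemented ranking and present both.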